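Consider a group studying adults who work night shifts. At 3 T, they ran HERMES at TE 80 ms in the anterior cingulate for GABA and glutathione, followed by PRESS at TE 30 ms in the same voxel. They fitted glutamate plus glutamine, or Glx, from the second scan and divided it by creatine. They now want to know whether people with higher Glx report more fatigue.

A hasty verdict would throw out usable numbers because HERMES appears in the protocol. Trouble arises when Glx is fitted from HERMES itself. In adults, its sum spectrum usually varies more between people than its GABA difference spectrum and can track linewidth. Neither reliably ranks people as short-TE PRESS does, even after rescaling. Labs report mixed results, so check against paired PRESS if you ever use those estimates. But these values came from PRESS at 30 ms. Run the normal quality checks and correlate them with fatigue.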